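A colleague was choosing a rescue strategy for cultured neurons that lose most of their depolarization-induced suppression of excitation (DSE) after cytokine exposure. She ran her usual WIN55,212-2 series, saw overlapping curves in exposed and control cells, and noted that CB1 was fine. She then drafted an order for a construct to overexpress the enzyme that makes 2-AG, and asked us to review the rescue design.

The order should wait, because this rescue assumes that the terminals still respond to 2-AG. WIN cannot establish that. As a high-efficacy agonist, it probably needs only a fraction of the receptors, and its entire curve can stay put through an impairment that almost eliminates DSE.

She should first apply about 0.1–10 µM 2-AG to exposed and control sister cultures, widening the range until both curves plateau. She should also test 0.01–1 µM THC, a partial agonist with little receptor capacity to spare. Stimulation should stay at 0.1 Hz, since faster rates blunt partial agonists. She can then compute 100 × (1 − drug amplitude/baseline amplitude) and compare logistic fits.

If all three agonists act normally, targeting supply is reasonable. If 2-AG and THC are weaker, the rescue should address CB1 signaling. A deficit at submaximal 2-AG that persists in 1 µM JZL184 would also argue against accelerated breakdown.

Reports of this dissociation are mixed, so her own side-by-side curves should decide the purchase.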